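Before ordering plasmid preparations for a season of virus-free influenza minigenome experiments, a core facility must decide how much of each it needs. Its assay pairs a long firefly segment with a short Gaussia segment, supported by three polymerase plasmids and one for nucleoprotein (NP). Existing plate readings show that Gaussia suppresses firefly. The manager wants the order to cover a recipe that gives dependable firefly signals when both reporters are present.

The order depends on which recipe yields enough light, so begin with how that light arises. Let F and G be the firefly and Gaussia signals when each reporter is alone. When they share cells, they retain fractions f and g of those signals, giving readings of Ff and Gg.

The normalised ratio is therefore R = (Ff / Gg) / (F / G) = f / g. Values below one mean that competition favours Gaussia. Rearranging gives the quantity the facility needs:

Firefly in shared wells = F × g × R.

R supplies only one of three factors. If a recipe lowers F by more than it raises g × R, the wells get dimmer despite better balance. Adding polymerase without NP can do this, whereas adding both can restore firefly. Long templates may be especially sensitive to NP becoming scarce, although that is unproven. Ordering only the component that seems limiting is therefore risky.

1. Pilot the baseline, more NP, more polymerase and a proportional increase in all four plasmids, with total DNA unchanged.
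2. Measure each reporter separately and both together for every recipe.
3. Divide each raw signal by its baseline equivalent.
4. Calculate R within each recipe, distrusting it wherever firefly nears background.
5. If R increases, examine all four readings. Accept rescue only when shared-well firefly itself increases.
6. Replicate at the intended doses and choose a recipe from its measured light. Multiply its plasmid amounts by the planned number of wells, allowing for repeats.

Dim polymerase-only wells may be a valid result. Decide on repeats using parallel baselines, agreement between replicates and ideally a polymerase-independent control, which the competing Gaussia segment is not.

These expectations derive from a single system. Recheck them if cells, starting proportions, reporter lengths or untranslated regions change. Where viral proteins are already plentiful, there may be little competition to relieve.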